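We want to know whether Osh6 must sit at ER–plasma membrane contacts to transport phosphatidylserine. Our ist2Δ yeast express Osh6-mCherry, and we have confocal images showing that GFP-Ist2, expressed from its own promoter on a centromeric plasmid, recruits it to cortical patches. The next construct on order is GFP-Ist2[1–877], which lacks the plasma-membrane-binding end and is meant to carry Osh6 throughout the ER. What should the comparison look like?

Start from what produces the image. Osh6 fluorescence marks the free pool plus wherever intact binding sites lie. Those sites belong to a long disordered linker, normally held between two membranes. Ending Ist2 at residue 877 frees one end, and the protein tends to mislocalize and apparently aggregate, even at native expression. A substitute plasma membrane anchor corrects this, so the linker seems to need both attachments. Poor transport could therefore mean either relocated Osh6 or lost functional Ist2.

Separating these requires a binding site without the dangling tail. Graft residues 704–761 onto the cytosolic side of a well-behaved ER protein, with about 40 spacer residues on the ER side. This design is untested, so pilot several and keep the truncation only for comparison.

Image each beside full-length Ist2 and an ER marker, requiring a nuclear ring without stray puncta. Confirm Osh6 recruitment against a binding-site mutant, then follow a phosphatidylserine reporter. Aggregation is inferred from microscopy and results differ between labs, so check several of your own transformants.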